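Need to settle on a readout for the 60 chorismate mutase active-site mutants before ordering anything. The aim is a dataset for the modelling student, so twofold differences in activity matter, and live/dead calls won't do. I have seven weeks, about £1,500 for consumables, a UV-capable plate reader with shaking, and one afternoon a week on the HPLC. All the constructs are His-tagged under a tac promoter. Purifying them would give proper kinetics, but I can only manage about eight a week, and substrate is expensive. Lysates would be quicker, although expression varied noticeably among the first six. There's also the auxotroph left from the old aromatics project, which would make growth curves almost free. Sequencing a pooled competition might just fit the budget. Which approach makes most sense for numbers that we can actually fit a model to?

I'd use lysates, normalised to enzyme concentration. Purification won't cover all 60, and growth, pooled or not, saturates and confounds activity with expression.

Grow triplicates in deep-well plates, ideally in the auxotroph to remove background, with wild type and empty vector on each. Quantify soluble enzyme by anti-His dot blot against purified wild type. Follow chorismate loss at 274 nm in UV plates, at two lysate dilutions. Keep substrate well below Km for kcat/Km, or fit full progress curves. At 100 to 200 µM, 1,000 wells need under 10 mg.

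Spend week one checking that your first six repeat within about 25%. If they don't, or lysate absorbance interferes, switch to 96-well nickel purification. Finally, purify eight to twelve mutants spanning the range for full kinetics, saving the HPLC for the weakest.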